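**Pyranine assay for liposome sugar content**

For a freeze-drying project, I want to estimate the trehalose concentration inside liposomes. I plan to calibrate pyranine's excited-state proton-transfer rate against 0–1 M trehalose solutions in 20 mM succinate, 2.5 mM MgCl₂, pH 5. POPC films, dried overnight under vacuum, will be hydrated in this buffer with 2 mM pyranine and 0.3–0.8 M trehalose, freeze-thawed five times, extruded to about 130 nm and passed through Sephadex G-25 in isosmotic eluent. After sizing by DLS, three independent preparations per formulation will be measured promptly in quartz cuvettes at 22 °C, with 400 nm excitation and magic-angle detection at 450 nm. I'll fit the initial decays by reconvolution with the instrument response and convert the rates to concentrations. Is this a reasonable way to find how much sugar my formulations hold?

The conversion works if pyranine experiences the same surroundings inside a vesicle as in our standards, so let's ask what else could slow proton transfer while leaving the measurements reproducible.

At pH 5 the ground-state dye is protonated, and our wavelengths follow that form appropriately. Succinate can accept protons, but it is matched in the standards. Gel filtration removes external dye, while isosmotic elution and prompt measurement limit swelling and leakage. Magic-angle detection removes rotational distortion, and reconvolution handles the instrument response. At 2 mM, dye molecules are roughly nine nanometers apart, so strong self-quenching in solution is unlikely.

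What the standards lack is a membrane. With an inner radius of roughly 60 nm, each vesicle holds about a thousand dye molecules facing some 65,000 lipids. That is roughly 0.1 M lipid relative to the enclosed volume, however much we dilute the sample. Even weak binding could therefore capture a substantial fraction of the probe. Pyranine is very soluble, but its sulfonates can associate with choline groups, POPC has no net negative charge to repel it, and adsorbed magnesium may strengthen the attraction.

Dye at that interface meets less mobile water and should release its proton more slowly, which is exactly how we recognize trehalose. We would read binding as extra sugar, with good DLS results and agreement among all three preparations. Fitting only the initial decay reduces the influence of a slow tail, but bound molecules contribute at early times too. Sugar may also alter binding, so we cannot assume a constant offset.

I think overestimation is a substantial risk, although its size is uncertain. Before converting any rates, we should add one validation: measure time-resolved anisotropy alongside the decays in sugar-free and trehalose-loaded liposomes, comparing each with its bulk solution. If the dye rotates freely and sugar-free vesicles read zero, we can proceed. A slowly rotating population or apparent sugar in those vesicles would make the bulk calibration unsafe to use.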